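When two processes depend on similar chemistry, a reagent aimed at one often catches both, and we read the result as though it had caught only one. Take TPEN, a chelator used to ask whether cells need zinc. It also strips out copper. Adding zinc back seems a sound control, but that fills the chelator and stops copper capture too, so copper's work gets credited to zinc. To separate them, you run a copper-selective chelator alongside.

Now try a proposal from another field.

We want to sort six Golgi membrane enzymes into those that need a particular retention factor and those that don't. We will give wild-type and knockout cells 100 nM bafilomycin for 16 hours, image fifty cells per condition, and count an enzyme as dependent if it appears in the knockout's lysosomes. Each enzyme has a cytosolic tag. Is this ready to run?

Ask what else relies on the thing we're inhibiting, because that will be in our pictures too. We say "zinc chelator" and forget copper. We say "lysosome inhibitor" and forget that the same proton pump acidifies the Golgi. After long bafilomycin treatment, a poorly retained enzyme can build up in the Golgi itself, apparently because it cannot leave. That may not happen for all six, but wherever it does, we would strike a real client off our list.

And here a more selective pump inhibitor won't help, since the pump itself is shared. So revise the plan to target the proteases. Grow both lines without bafilomycin, with and without E64d, leupeptin and pepstatin A for the final 24 hours. Isolate lysosomes, check their purity, and blot for each enzyme, including fragments, which staining can overlook. Look for an excess in the knockout. Where digestion has left too little to see, the inhibitors may uncover it. If neither set shows anything, mark that enzyme unresolved.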